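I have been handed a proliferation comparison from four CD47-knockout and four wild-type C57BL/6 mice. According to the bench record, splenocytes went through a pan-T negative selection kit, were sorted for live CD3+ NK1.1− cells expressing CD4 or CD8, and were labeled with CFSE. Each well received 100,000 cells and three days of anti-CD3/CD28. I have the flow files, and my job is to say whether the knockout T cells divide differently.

These cells were sorted as CD3+ NK1.1− before plating, which settles my one concern. Kits that remove NK cells through CD49b, CD11b and B220 miss immature ones lacking those markers. CD47-deficient spleens hold more of them, and they divide in stimulated cultures, especially in knockouts. With kit product alone, I would need CD3, CD4, CD8 and NK1.1 staining of both genotypes after isolation and at harvest. Here the sort has already excluded those cells, so equal counts meant equal T-cell inputs. I will gate live singlets and compare CFSE dilution as usual, with mice as replicates.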